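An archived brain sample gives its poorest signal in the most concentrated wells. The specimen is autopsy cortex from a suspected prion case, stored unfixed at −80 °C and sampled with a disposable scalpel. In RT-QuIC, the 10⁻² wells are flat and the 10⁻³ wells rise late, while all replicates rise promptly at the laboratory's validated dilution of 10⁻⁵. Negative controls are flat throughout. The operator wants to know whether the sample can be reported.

Report it as positive under your usual criteria. Concentrated wells need different handling when brain has been fixed, embedded in paraffin and dewaxed. Such material amplifies at 10⁻² and 10⁻³, but negatives may also react, and a shared microtome blade can transfer seeds.

This specimen was frozen unfixed and never met a microtome or dewaxing solvent. It retains the inhibitors that normally suppress concentrated brain homogenate, so stronger amplification after dilution is expected. Read the result at your established frozen-tissue dilution. There is no need to resample or reset the threshold.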